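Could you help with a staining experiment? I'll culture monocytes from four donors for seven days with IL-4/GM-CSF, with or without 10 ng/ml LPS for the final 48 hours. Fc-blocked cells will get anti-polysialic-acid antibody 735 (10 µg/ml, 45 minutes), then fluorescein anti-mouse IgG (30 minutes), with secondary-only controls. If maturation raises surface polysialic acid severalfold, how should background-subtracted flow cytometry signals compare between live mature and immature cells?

I picture a monocyte spending five days becoming an immature dendritic cell, then meeting LPS. Over the next 48 hours it reduces its antigen uptake and remodels its surface, including adding polysialic acid to carriers such as neuropilin-2. Its untreated counterpart stays immature. Harvesting may disturb both, but an hour or two of staining and washing is too short to reproduce two days of maturation.

Next the cell sits in antibody for 45 minutes, and in secondary for another 30. If warm, it could internalize some bound antibody, hiding it from the secondary or quenching fluorescein in acidic endosomes. To erase a severalfold difference, though, the mature cell would have to lose most of its label preferentially. With ordinary staining on ice and cold washes, membrane traffic nearly stops, so I expect it to reach the laser with its surface glycan essentially preserved.

Could 735 be attaching to something else that appears on the mature cell? Secondary-only controls would not reveal that. However, this antibody recognizes extended alpha-2,8-linked sialic acid chains and discriminates well against ordinary short sialylated structures. Fc receptors offer another foothold, but they are blocked, and maturation generally lowers Fc-gamma receptor expression. Gating on live cells excludes sticky dead ones. An alternative target would need to be both abundant and strongly induced to rival the real signal, and I see no reason to expect one. Endoneuraminidase N treatment could confirm the epitope, but the prediction does not depend on it.

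I expect live mature cells to give clearly higher background-subtracted fluorescence than their donor-matched immature cells, roughly severalfold. I would subtract each condition's own secondary-only median, since autofluorescence can change with maturation. The ratio need not match the glycan increase exactly, because binding depends on chain length and the immature signal may be near background, but the design should show the rise.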